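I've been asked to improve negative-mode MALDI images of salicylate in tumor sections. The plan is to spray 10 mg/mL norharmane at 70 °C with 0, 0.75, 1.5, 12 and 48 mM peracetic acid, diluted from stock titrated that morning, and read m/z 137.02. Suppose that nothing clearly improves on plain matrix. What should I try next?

Decomposed oxidant would be everyone's first guess, but the same-day titration answers that. What I notice is a jump from weak treatment to strong with nothing between. If damage overtakes benefit as the dose climbs, both ends can fail for opposite reasons. Ultraviolet mutagenesis can mislead this way: some bacteria yield few extra mutants at a high dose and plenty at a lower one, probably because heavy exposure kills the cells that would be counted.

My 12 and 48 mM would be the overdoses, and I could end up abandoning an additive that I had never tried at a useful strength. For this recipe, the known window is tight. Signal roughly doubles near 5 mM, barely changes at 1 mM, and drops below the control at 10 mM. Crystallization is probably involved, since excess makes the coating coarse and patchy.

So I'll fill the gap with 2, 3.5, 5 and 7 mM, alongside plain matrix. Each gets three equal droplets of 1 mM salicylate, dried on untreated tumor before spraying. I'll compare raw intensities, view the crystals on the tissue, and keep the concentration that combines a reproducible gain with a fine, uniform layer.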